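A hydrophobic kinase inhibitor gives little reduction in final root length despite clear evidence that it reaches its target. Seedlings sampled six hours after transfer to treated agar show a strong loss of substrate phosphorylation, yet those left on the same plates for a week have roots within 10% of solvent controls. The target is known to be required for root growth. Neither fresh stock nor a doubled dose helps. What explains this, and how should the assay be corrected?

Most likely the inhibitor works at first and then exposure fades, so the roots recover and a week of growth hides the early pause. The six hour sample only shows that the target was inhibited at six hours.

1. The compound may be lost from the medium. Hydrophobic compounds can slowly precipitate or partition into plastic, and some degrade under growth lights. Doubling the dose adds nothing above the solubility limit, and buys just one extra half-life against decay. Check the agar daily for precipitate. Transfer seedlings to freshly made plates every 24 hours, moving controls too. Add the stock to agar at about 50°C, mix promptly, and match DMSO at 0.1% or less.
2. The roots may escape exposure by lifting off the agar or growing on a film of condensation. Use vertical plates with dry surfaces and check that the tips stay in contact.
3. The seedlings may adapt through detoxification or pathway feedback. Fresh plates then help little, and you should use the early growth rate as your readout.

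To distinguish these, mark the root tips at transfer and every 24 hours. Divide each day's new growth by that of the solvent controls on the same day, since cumulative lengths blur recovery. Measure phosphorylation at 6, 24 and 72 hours and at day seven, ideally in root tips, since whole seedlings can mask what happens there. A growth ratio that starts low and climbs towards 1 as phosphorylation returns confirms transient inhibition.

Then do a swap. Put new seedlings on treated plates aged for a week in the growth chamber, and move recovered seedlings onto fresh drug. If aged plates no longer suppress phosphorylation at six hours, the medium has lost activity. If recovered seedlings ignore fresh drug, they have adapted. If phosphorylation stays low while roots grow normally, residual kinase activity may be enough for growth, so compare a second inhibitor or an inducible knockdown.

For the corrected assay, measure new growth from the transfer mark while the daily ratios show the drug is still acting, probably the first 24 to 48 hours. Use the same window throughout and at least three plates per treatment. If agar remains troublesome, use liquid culture in glass with daily medium changes.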